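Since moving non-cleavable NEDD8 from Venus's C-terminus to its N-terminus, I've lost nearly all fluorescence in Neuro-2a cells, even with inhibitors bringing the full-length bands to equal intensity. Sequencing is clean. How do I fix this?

I'd put a linker between NEDD8 and Venus, and build a superfolder GFP version in parallel. Non-cleavable NEDD8 directly on GFP's N-terminus can leave it nearly dark in mammalian cells, and Venus may well behave likewise. Eight residues can be enough for GFP, so try that alongside a flexible glycine/serine linker of 15 to 20. Equal full-length bands mean degradation can't explain the gap, so Venus is probably failing to fold or mature.

1. Most likely, NEDD8 now interferes with Venus folding, because fluorescent proteins are sensitive to what is translated ahead of them. The linker gives it room, and superfolder GFP tolerates difficult partners. Keep the junction non-cleavable, taking care that the linker doesn't restore NEDD8's terminal diglycine.
2. The fusion may be aggregating, particularly under inhibitors, and still look normal on an SDS gel. Try a quarter as much DNA or a weaker promoter.
3. Less likely, the rescued protein is too young to fluoresce, although Venus matures quickly. More time under inhibitor should fix that.

To distinguish these, lyse cells expressing each orientation in mild detergent, spin at 16,000 g for 15 minutes, blot both fractions and read the supernatant's fluorescence. Protein in the pellet suggests aggregation. Soluble, dark protein suggests misfolding, unless it brightens over a few hours, which points to maturation.

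A repaired fusion may still look dim through rapid turnover, so compare its fluorescence per unit of full-length band with Venus-NEDD8 in inhibitor-treated Neuro-2a cells. If the rebuilds stay dark, return to Venus-NEDD8. If NEDD8 must come first, give it a small HA tag and follow it by blot or immunofluorescence.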